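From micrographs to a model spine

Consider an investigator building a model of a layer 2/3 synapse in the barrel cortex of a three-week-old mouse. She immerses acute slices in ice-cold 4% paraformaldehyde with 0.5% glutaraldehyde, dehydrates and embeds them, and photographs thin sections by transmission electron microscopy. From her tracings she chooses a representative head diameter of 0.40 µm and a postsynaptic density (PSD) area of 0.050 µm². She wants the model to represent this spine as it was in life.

The two measurements need different conversions. In tissue prepared this way, a head may lose about a fifth of its diameter while the PSD stays the same, perhaps because a protein scaffold resists shrinkage better than watery cytoplasm. Large heads tend to carry large PSDs, but that does not mean the two shrink together.

As a first estimate, multiply head diameter by 1.22, head areas by 1.49 and head volume by 1.81, and leave the PSD alone. Her head becomes 0.49 µm wide, and its volume as a sphere rises from 0.034 to 0.061 µm³. The PSD remains 0.050 µm². Without correction, a given calcium influx would raise concentration about 1.8 times too much. With uniform enlargement, the PSD and any conductance derived from it would be half again too large. A factor taken from whole-slice dimensions may suit neither structure.

To obtain her own factors, she proceeds in four stages.

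First, she shares tissue from each animal between chemical processing and high-pressure freezing with freeze-substitution. Freezing follows dissection within minutes, and layer, resin and cutting orientation are matched.

Second, she measures head area and curved PSD length in some 300 random profiles from each preparation. A head is recognized by its PSD, an adjoining vesicle-filled bouton and its lack of mitochondria.

Third, she finds the multiplier k for fixed head areas that gives the lowest χ² against the frozen distribution. Assuming isotropy, S = √k converts lengths, S² areas and S³ volumes. PSD lengths get their own comparison.

Fourth, she inspects the overlap at all sizes, since a mismatch means one multiplier will not serve. She also compares animals and runs the model with both geometries.

This checking matters because the starting values have slender support and laboratories report differing outcomes. They should not be transferred to necks or perfused brains, and the frozen reference may itself be swollen from slicing.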